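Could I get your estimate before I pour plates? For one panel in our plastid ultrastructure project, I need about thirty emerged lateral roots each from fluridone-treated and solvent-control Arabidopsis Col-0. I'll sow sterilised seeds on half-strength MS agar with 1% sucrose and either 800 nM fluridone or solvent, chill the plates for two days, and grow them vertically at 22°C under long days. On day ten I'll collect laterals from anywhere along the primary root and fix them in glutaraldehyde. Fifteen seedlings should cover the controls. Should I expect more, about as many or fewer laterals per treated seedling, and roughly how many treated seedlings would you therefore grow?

What I need to estimate is the number of laterals that have actually emerged by day ten. That depends on how much primary root forms, how many branching sites it establishes, and how many of those grow out. Fluridone need not push all three the same way.

My first thought is that it lowers abscisic acid, which can restrain lateral outgrowth, so branching might increase. But fluridone inhibits phytoene desaturase, near the start of carotenoid synthesis. At 800 nM from germination under long days, I expect bleached seedlings with damaged plastids and very little photosynthesis. They should also lack other carotenoid-derived signals that support the formation of branching sites. Releasing a brake on outgrowth achieves little if few primordia exist, especially on plates with little osmotic stress.

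Could the sucrose rescue them? It should keep them alive and allow some root extension, but it replaces neither carotenoids nor the expanding leaves that supply auxin. Collecting along the whole primary root helps only a little, because that root will be short. Even a respectable number of laterals per centimetre could mean almost none per plant, and unemerged primordia won't serve for this panel.

Controls should give several laterals each, so fifteen is comfortable. For treated seedlings I expect an average below one, with many bearing none and a few supplying most of the harvest. If I budget one lateral per four seedlings, thirty requires 120, and I want some margin for failed germination and damage during collection.

I expect far fewer laterals per treated seedling, and I would grow about 150 treated seedlings alongside the fifteen controls. I am confident about the direction, but only moderately sure of the number, since the yield could differ severalfold from my estimate.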